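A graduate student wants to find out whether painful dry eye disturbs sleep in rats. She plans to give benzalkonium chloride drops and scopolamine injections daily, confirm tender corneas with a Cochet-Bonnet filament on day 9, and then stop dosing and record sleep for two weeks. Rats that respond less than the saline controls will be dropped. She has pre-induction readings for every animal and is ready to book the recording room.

**Question 1. What could the day 9 screen get wrong?**

It could discard animals that would later become hypersensitive. Guinea pigs receiving 0.2% benzalkonium chloride plus scopolamine barely respond to touch around day 10, when their corneas are swollen and sometimes ulcerated. By day 21, on unchanged dosing, those lesions have mostly healed and sensitivity exceeds normal.

**Question 2. What schedule would suit guinea pigs?**

She would take the baseline around day 21, shortening the filament from 60 mm in 5 mm steps until two of three touches provoke a blink. She would enroll animals that respond at longer lengths than controls, remain dry, and have largely recovered from edema and ulcers. Both agents would continue throughout recording, because persistence after withdrawal is unestablished.

**Question 3. Can she use those dates for rats?**

She must check first, since the evidence is limited even in guinea pigs. She should pilot her regimen for at least three weeks with saline controls, repeated filament and slit-lamp examinations, veterinary monitoring and humane endpoints. Recording should begin only once hypersensitivity is confirmed.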